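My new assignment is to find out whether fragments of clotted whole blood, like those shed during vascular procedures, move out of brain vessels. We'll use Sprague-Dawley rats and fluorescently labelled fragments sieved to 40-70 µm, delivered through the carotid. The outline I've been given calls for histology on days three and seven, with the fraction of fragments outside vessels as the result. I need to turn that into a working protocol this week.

That fraction needs visible fragments, and I have no assurance that there will be any on day three. Smaller fibrin clots can disappear from view in rat brain within 24 hours of a good injection. Whether larger whole-blood fragments do so in this strain is unknown, so I need to find my sampling window first. A blank slide would not show that anything had left a vessel.

I'll spike the fragments with polystyrene beads in a contrasting colour, keeping them to the minimum I can find consistently. With the external carotid and occipital arteries temporarily tied, I'll inject the common carotid using a 29 G needle, stop the bleeding and untie them.

A few rats will be fixed at 1 hour and a few at 24 hours. Each gets intravenous fluorescent tomato lectin, 1 mg/kg, five minutes before perfusion. I'll stain for laminin and classify each particle as inside, leaving or outside.

The beads tell me how to read the slides. If they aren't there, my injection needs work. If they are there at one hour without fragments, I'll check the labelling and try an earlier collection. If fragments show at one hour only, I'll use a fibrin stain to look for material that has lost its dye, and collect early. If fragments are still there the next day, I can build outwards towards days three and seven.

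In the main study I'll reject brains with very low bead counts, and order enough rats to lose about a fifth that way.

For movement over a week, I can run a bead arm on days one, three and seven, using 25,000 15 µm beads plus 5,500 25 µm beads in 200 µl of PBS with 2% BSA. I should expect barrier opening and hemispheric swelling at that dose, and report the results as applying to beads.

Until the pilot supports something later, the protocol will say that fragments are sampled within the first hour.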